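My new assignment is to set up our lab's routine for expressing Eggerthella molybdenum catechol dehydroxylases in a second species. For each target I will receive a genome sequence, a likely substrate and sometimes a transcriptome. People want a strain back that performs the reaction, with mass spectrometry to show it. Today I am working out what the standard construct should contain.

My default should be the entire substrate-induced cluster, placed in Gordonibacter urolithinfaciens. E. coli is a poor bet even with a sound insert.

It is tempting to pick out subunits, regulators and anything resembling a maturation factor. But gene names are a weak guide to need, and one omission can kill activity despite the host having similar enzymes. I will write the routine in this order.

First, I keep all adjacent genes that respond to the substrate, with no filtering by annotation. Lacking a transcriptome, I take the full cluster and align related clusters to find its limits.

Second, for tandem enzymes, I search the ends of the array for a common accessory set. Constitutive expression could hide it from the first step. Each target travels with the set from its own cluster, because a foreign one may not work.

Third, I build everything before economizing. For dopamine, that means dadhA–I plus dadR and dadS. The essentials are the subunits dadhA and dadhB, the activator dadR, and five accessories: dadhD (helicase domain), dadhE (hypothetical), dadhF (TorD-like chaperone), and dadhG and dadhH (membrane ferredoxins).

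Fourth, anyone requesting cumate control also gets the native version as a reference. I verify accessory transcription and retain dadhD even if dadR becomes unnecessary.

Fifth, I release a strain only after seeing product by LC–MS/MS. Most missing accessories leave enzyme that is detectable but idle, suggesting trouble with maturation or electron transfer. No enzyme at all directs me toward regulation or dadhD.

Last, I shrink active constructs gene by gene. Although dadhC, dadhI and dadS can each go, losing them together needs its own assay.

I should note that this level of detail rests on a single locus in a single host, and the accessory mechanisms are predictions. Two-subunit Gordonibacter-type enzymes fall outside this routine.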